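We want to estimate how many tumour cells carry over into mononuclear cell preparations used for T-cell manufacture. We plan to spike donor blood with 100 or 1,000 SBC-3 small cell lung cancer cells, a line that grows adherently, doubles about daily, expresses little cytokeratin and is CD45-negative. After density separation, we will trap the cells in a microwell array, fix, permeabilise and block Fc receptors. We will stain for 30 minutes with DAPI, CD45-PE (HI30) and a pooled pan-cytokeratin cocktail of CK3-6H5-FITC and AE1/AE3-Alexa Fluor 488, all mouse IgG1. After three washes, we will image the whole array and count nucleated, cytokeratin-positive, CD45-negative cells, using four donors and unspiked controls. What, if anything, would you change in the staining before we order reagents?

You are counting rare cells among a great many leukocytes, and the line you have chosen expresses little of your only positive marker. The usual answer is to pool cytokeratin antibodies in one channel, which you have already done, so it is tempting to order the panel as it stands.

Suppose the resulting carryover estimate turned out to be badly wrong. The shared mouse IgG1 isotype would not explain it, because directly conjugated antibodies need no secondary. Fc blocking and unspiked controls address nonspecific staining, and ordinary compensation or suitable filters should separate green from PE. Thirty minutes and three washes are reasonable, and daily doubling hardly matters if you process the blood promptly.

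The likeliest explanation would be tumour cells that reached the array but were too dim to count. Pooling antibodies broadens recognition, but cannot supply protein that the cells lack, and fixed cells have appreciable green autofluorescence. A missed cell would look just like one removed by density separation, making the preparation seem cleaner than it is. Unspiked controls cannot reveal that error. Given what you know about SBC-3, I think this is a substantial risk.

Amplifying with an anti-mouse secondary would also label the CD45 antibody, and counting every CD45-negative nucleus would admit erythroblasts and poorly stained leukocytes. Fortunately, you add the tumour cells yourself, so their identification need not depend on any antigen.

I would label the SBC-3 cells with a fixable, amine-reactive far-red dye just before spiking, wash them well, and count nucleated, dye-positive, CD45-negative cells. Keep your cytokeratin cocktail as a descriptive readout, without requiring positivity. As the one check, load a known number of labelled cells mixed with mononuclear cells directly onto an array and take them through the full staining procedure, which will show what fraction you retain and detect. I am confident this will give a more trustworthy estimate, although I cannot predict how many cells cytokeratin alone would miss.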